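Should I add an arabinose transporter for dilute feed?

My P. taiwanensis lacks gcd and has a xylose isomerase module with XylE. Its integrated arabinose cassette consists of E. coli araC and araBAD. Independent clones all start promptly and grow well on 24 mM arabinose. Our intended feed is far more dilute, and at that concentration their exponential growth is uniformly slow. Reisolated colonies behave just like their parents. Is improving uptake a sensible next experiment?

Adding transport is the usual move, and it can backfire when the transporter itself causes harm. In your background, even a single natively controlled araE can produce long, erratic lags that end when mutants take over. But your cassette has no araE, and it works promptly with ample sugar. Slowness confined to dilute medium points toward uptake, so go ahead.

Build transporter variants with graded expression, starting weak, and compare lag and rate against your current strain at the feed concentration. Labs have had mixed results, so confirm the benefit before adopting one.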